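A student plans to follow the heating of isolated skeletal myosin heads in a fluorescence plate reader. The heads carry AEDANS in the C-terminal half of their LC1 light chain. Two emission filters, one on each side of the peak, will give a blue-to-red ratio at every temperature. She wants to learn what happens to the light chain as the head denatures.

**What would most people conclude from a rising ratio?** They would infer burial of the dye. However, free LC1 emits about 5 nm bluer than bound LC1, so release would raise the ratio too.

**Which wells should she add?** She needs labelled LC1 alone, cleared of unreacted dye. She should compare it with unheated heads under matching conditions, then heat it.

**If those wells are ever bluer, what should she report?** She should claim release only if independent evidence matches the step's timing and size. Otherwise, she reports a thermal change around the label.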